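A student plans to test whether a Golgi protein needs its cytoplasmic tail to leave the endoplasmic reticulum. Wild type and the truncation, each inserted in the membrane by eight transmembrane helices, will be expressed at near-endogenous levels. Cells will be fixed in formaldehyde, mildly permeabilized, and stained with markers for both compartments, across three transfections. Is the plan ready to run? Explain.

Location will be inferred from processed cells, so we should ask whether treatment could favour one signal over another. Resin embedding can do so in muscle, where collagen's X-ray peaks disappear for unknown reasons while filament peaks remain.

For proteins that cycle on and off membranes, processing can disguise poor targeting, probably by removing soluble molecules, or erase real targeting. Reports are mixed, so those proteins need their organelle share checked live.

That concern depends on a population that can readily leave the membrane. With eight transmembrane helices, both constructs are integral proteins without a soluble pool. A truncation that fails to reach the Golgi will still sit in a membrane, where staining can reveal it. The student should run the fixed-cell experiment as planned and compare overlap with the two markers.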